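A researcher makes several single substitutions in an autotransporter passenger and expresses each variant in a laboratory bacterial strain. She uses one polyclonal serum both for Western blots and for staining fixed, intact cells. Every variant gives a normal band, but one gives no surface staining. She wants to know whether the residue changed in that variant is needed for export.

**1. Do these results establish an export defect?**

No. The blot detects denatured protein, whereas staining needs epitopes accessible on the folded, fixed passenger. Even a polyclonal serum may depend on few of these, and one substitution can apparently hide them all while export and function continue. How often this happens is unknown. She should record "not detected by this antibody".

**2. What should she do next?**

She needs tests independent of those epitopes. She should treat intact, unfixed cells with proteinase K long enough to remove wild-type passenger while sparing a protease-sensitive periplasmic control, then stop digestion and blot beside untreated cells. Her serum works on these denatured samples. She can also stain for a tag inserted far from the substitution and, if the passenger is normally shed, blot filtered supernatant.

**3. How should she decide?**

Digestion, surface tag staining or release without lysis indicates export, and two are preferable. A defect requires expressed protein that shows none of these yet is digested after permeabilization. Conflicting results stay unresolved.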